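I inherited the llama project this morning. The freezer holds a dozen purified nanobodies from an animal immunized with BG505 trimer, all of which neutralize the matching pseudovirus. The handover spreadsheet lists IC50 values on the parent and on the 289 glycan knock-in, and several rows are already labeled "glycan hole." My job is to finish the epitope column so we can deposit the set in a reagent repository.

I should remap these against the neighboring sites before keeping any label. The 289 knock-in, P291S, can shut out C3/V4 binders too, so the spreadsheet cannot tell them from hole binders.

I need the parent, three single knock-ins (241, 289, 465), and mutants at 339, 363, 392, 357–360 and 396. A known hole antibody and a broad neutralizer will check the panel. I'll divide parent IC50 by mutant IC50 and mark anything below 0.5.

What would convince me? A drop on 241 that spares the C3/V4 mutants points to the hole, though a fusion-peptide binder could do that too. Drops at 357–360 or 396 only get me to "C3-region." If glycans 339/392 also matter and 241 doesn't, I'll lean toward C3/V4. If 465 matters while 241 and 289 don't, I'll lean toward C3/465, remembering that this separation is unproven. A drop on 289 alone stays unassigned.

These rules come from few antibodies, and nanobodies may behave differently. I'll compare negative-stain reconstructions with reference footprints before depositing anything.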